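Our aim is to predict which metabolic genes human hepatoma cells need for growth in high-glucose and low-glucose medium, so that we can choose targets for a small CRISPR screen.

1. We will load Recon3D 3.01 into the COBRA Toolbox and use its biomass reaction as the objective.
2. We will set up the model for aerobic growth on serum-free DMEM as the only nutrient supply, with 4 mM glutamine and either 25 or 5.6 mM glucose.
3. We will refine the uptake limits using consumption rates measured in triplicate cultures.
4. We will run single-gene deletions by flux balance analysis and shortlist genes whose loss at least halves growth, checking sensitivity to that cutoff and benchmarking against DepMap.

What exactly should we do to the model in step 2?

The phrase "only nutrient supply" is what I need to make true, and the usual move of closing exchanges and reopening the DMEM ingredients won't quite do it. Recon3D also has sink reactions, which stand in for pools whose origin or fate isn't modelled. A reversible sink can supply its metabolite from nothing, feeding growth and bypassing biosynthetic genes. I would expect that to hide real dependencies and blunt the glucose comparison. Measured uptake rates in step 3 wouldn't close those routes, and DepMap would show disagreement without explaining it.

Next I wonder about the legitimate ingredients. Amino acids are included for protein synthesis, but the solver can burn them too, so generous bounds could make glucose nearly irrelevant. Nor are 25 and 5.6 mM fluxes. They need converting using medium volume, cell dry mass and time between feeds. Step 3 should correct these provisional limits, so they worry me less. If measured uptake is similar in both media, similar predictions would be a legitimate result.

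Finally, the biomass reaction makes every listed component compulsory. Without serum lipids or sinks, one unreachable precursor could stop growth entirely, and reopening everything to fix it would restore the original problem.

Is any precursor actually unreachable? Phosphatidylcholine, phosphatidylethanolamine and phosphatidylserine are, which rests on limited evidence from computational experiments with this release and doesn't follow from biochemistry. They require the placeholder acyl groups Rtotal, Rtotal2 and Rtotal3, and the model cannot make those from real acyl-CoAs. It normally gets them through a triglyceride sink. Maximising a temporary phosphatidylcholine demand on DMEM with sinks shut will show the block.

Step 2 therefore needs a network repair. I would add a reversible cytosolic pool in which one stearoyl-CoA, one palmitoyl-CoA, one oleoyl-CoA and one octadecadienoyl-CoA give four Rtotal-CoA, and make that interconvertible with Rtotal2-CoA and Rtotal3-CoA. Equal shares are an assumption, and the octadecadienoyl isomer must be one the model can synthesise, since linoleate is unavailable.

I would keep sinks and demands closed, leave secretion at its defaults, and allow uptake only of oxygen, water and DMEM ingredients, in two copies differing in glucose. Before deletions, each should grow on its medium yet make no ATP or carbon once uptake is shut.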